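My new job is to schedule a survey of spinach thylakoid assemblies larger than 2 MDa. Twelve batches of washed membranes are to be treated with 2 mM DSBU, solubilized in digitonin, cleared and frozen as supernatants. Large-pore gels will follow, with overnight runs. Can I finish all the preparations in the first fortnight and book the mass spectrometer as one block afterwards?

This timetable commits every sample to being fixed and then mildly extracted before I see any yield. Fixing can make a dense material insoluble, and the loss passes unnoticed if only the liquid is kept.

DSBU makes Arabidopsis chloroplasts resist digitonin, probably by binding their thylakoid proteins into a mass, and dodecyl maltoside frees few of the big assemblies. I suspect spinach membranes will behave likewise, leaving me twelve tubes that lack what we want.

So week one goes to trying what works in Arabidopsis: let the links hold the complexes and extract with SDS. I'll book the block only after comparing it with digitonin for iBAQ intensity and cross-link counts above 2 MDa. The test recipe is 1 mM DSBU, with an unlinked control, then 1% SDS for 20 minutes, and a large-pore gel with 0.1% SDS at the cathode and no Coomassie.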